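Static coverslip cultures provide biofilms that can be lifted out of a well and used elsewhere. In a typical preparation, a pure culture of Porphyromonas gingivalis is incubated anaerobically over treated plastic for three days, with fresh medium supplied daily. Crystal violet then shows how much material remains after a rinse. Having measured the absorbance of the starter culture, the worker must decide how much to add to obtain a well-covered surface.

Seed lightly, at an A600 of 0.01, using a stock volume equal to 0.01 times the final volume divided by the stock absorbance. This establishes a biofilm despite the medium changes. Although a large inoculum helps broth cultures start, it can diminish attached growth or prevent it entirely. When cloudy wells yield bare coverslips, therefore, test a lower density before a higher one. This behavior is unexplained and rests on one laboratory's experience with the type strain, so confirm it by staining rinsed coverslips seeded across the range 0.003 to 0.3.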